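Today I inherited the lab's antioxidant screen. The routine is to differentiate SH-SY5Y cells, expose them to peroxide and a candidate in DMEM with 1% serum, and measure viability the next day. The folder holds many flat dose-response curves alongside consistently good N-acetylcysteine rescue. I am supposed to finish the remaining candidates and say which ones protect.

I should screen in serum-free Neurobasal-A with 0.4% antioxidant-free B27, switching the cells one day ahead, and repeat the old negatives there. Those flat curves might reflect the DMEM, which can obscure protection even when simultaneous dosing would otherwise work. Good N-acetylcysteine rescue settles nothing, as it occurs in either medium. I'll retain a DMEM arm and retitrate peroxide for comparable damage, expecting greater sensitivity in Neurobasal. Since the evidence for this is narrow, I'll see whether 5 µM carnosic acid, the medium-sensitive reference, behaves differently between my arms.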